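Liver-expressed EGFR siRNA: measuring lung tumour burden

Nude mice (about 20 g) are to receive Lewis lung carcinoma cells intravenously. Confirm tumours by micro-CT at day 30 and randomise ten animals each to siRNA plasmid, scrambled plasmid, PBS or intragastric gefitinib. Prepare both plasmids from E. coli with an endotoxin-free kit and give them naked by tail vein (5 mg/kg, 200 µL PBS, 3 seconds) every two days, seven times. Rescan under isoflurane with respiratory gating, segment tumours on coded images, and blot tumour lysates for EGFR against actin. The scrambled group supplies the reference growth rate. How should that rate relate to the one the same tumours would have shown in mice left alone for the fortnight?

The scrambled plasmid silences nothing, so it would shift growth only if dosing caused substantial injury or inflammation. A three-second injection may suggest hydrodynamic delivery, which does damage the liver, but that requires about 8–10% of body weight, or 1.6–2 mL in these mice. The 200 µL used here is 1%, an ordinary intravenous bolus.

Each dose contains about 100 µg of DNA. With endotoxin removed, the main remaining stimulus is unmethylated CpG. This can be strongly inflammatory when plasmid is complexed with cationic lipid, but naked plasmid is degraded and cleared from blood within minutes. Any cytokine response should be mild and brief, and seven such doses are unlikely to restrain an established, aggressive carcinoma. The PBS arm provides a check on any effect of the DNA itself.

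Tumours in the scrambled group should therefore grow at about the rate they would have in mice left alone, within normal variation between animals, making this a fair reference for the siRNA group.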